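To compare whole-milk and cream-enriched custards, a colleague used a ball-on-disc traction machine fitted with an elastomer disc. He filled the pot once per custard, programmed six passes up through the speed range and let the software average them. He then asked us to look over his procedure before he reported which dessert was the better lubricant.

He should refill with fresh custard for each replicate, on clean surfaces without preliminary rubbing, and average only the first passes to represent each dessert. Repeated passes may break the emulsion and leave a friction-lowering fat film, to a different extent in each custard, so the software's average could distort his comparison. Later passes, averaged separately by pass number, indicate shear stability. This behaviour is inferred mainly from cheese spreads, so he should check whether a stable Newtonian oil drifts similarly on a new disc, which would implicate the surfaces.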